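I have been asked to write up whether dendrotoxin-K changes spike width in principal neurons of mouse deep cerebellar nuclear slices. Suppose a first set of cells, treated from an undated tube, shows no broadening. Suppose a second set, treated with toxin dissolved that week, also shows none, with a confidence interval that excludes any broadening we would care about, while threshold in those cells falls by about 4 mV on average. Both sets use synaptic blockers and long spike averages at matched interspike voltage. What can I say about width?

A null under a blocker is informative only if the blocker was working. Frozen dendrotoxin appears to lose strength over weeks in mouse cerebellar slice work, even when prepared as the supplier advises. If I had only the undated tube to go on, I would call the result inconclusive and ask for a positive control or a repeat with fresh toxin.

But my second set is that repeat. The toxin is days old, well inside the working limit of about four weeks. I don't have to trust its age alone, either, because it moves threshold by the full amount expected on average in principal neurons.

That leaves precision. Synaptic input is blocked, each cell is its own control, and the voltage between spikes is matched, so a drift there isn't masking a change in shape. The interval rules out broadening large enough to matter.

Nothing in my conclusion now depends on the first tube. I will take the estimate and interval from the second set and report that dendrotoxin-K does not meaningfully broaden these spikes under our conditions.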